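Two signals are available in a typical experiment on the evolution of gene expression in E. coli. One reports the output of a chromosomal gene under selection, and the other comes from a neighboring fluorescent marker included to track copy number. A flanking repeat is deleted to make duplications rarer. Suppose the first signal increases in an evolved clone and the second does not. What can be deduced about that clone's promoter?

Relative to the ancestor, output is roughly Y = n × p, where n is gene dosage and p is expression per copy. The marker reports its own dosage, m. Thus Y/m gives p only when m = n, which requires gene and marker to be copied together.

That equality fails in some E. coli selected for galK expression in low galactose: n rises while the marker stays ancestral, even with a flanking repeat deleted. Other starting promoters or conditions often give true promoter mutants with the same appearance. At other loci, treat either as possible.

We therefore need n directly. In qPCR, product grows by a factor E per cycle, so starting template is proportional to E^(−Ct). Comparing with the single-copy ancestor and dividing by an unamplified reference gene cancels DNA input, giving the Pfaffl ratio:

n = E_gene^ΔCt_gene / E_ref^ΔCt_ref

Here ΔCt is ancestor minus clone. Obtain E from genomic DNA dilutions, and Ct from triplicate reactions on cultures grown in the evolution medium.

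Because trans-acting changes also alter p, sequence the promoter. Call a single-copy promoter mutant only when n is about one and that sequence has changed.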